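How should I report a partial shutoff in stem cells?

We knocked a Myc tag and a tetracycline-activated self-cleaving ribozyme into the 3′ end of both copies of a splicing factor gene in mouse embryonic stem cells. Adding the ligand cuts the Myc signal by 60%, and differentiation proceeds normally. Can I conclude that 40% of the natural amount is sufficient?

Compare your cells with the unedited parent using an antibody to the splicing factor itself before concluding that. Rebuilding a gene's 3′ end can change its output even without ligand, and Myc cannot see the parental protein. Twice-normal starting expression would put your treated cells at 80% of natural abundance. Half-normal would put them at 20%. Evidence from other loci will not settle yours.

Run parent and independent edited clones with and without tetracycline, in biological triplicate at least. Match differentiation stages at harvest, normalise for loading, and score differentiation in all four groups. Check that tetracycline alone does nothing to the parent and that both antibodies show the same proportional drop.

Then report, with intervals, the untreated edited/parent ratio, the treated/untreated edited ratio, and their product. That product is the fraction of the natural amount you actually tested. If it is around one, move to stronger depletion or a conditional knockout.

Until then, you can claim only a 60% decrease from the untreated edited line.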